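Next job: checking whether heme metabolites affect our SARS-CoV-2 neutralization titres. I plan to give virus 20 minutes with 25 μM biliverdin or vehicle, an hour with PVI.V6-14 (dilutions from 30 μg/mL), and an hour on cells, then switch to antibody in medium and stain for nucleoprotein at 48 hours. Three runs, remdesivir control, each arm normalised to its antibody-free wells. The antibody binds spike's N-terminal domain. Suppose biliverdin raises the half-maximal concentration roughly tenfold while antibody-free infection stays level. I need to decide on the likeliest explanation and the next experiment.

Level antibody-free infection argues against biliverdin harming the cells or changing infectivity enough to move the curve. Virus and antibody meet biliverdin before they reach cells, and biliverdin binds a hydrophobic pocket in spike's N-terminal domain, the same domain this antibody recognises. An occupied pocket could block an antibody contact or hold nearby loops in a shape the antibody binds poorly. Either would raise the half-maximal concentration, and neutralization curves alone cannot separate them.

Binding is therefore the thing to measure. I can use biolayer interferometry with recombinant N-terminal domain, stripped of any co-purified pigment, and titrate biliverdin up to 25 μM with matched vehicle. Spike with a receptor-binding-domain antibody will serve as the specificity control. A dose-dependent loss confined to PVI.V6-14 would support the mechanism, although distinguishing direct overlap from a conformational effect would need a structure.

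The likeliest explanation is that biliverdin occupies the N-terminal pocket and weakens PVI.V6-14 binding, and the next experiment is that cell-free competition assay.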